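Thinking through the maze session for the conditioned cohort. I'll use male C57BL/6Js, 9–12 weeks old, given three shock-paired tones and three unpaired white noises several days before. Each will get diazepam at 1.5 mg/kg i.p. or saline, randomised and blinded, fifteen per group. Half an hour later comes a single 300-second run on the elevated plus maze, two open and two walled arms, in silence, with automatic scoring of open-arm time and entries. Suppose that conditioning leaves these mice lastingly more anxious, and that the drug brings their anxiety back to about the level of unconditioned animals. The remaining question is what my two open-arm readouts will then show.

I first want to know how much room the maze leaves for a difference. As a rough estimate, unconditioned C57BL/6J mice spend 30–60 of the 300 seconds on the open arms, depending on lighting and handling, while more anxious ones might spend 10–25. The saline group could approach the floor, but that would not hide a drug-induced rise, and the restored level is far from any ceiling. No tone is needed, because the supposed anxiety persists without the cue.

Could locomotion distort this? Sedation generally becomes prominent at roughly 3 mg/kg and above, while 1.5 mg/kg lies in the usual anxiolytic range. If relief of anxiety doubles the share of entries made into open arms, total entries would have to halve to erase the gain. Conversely, stimulation alone would have to double activity to mimic it. I would expect a much smaller shift, perhaps 10–20%, which closed-arm entries and distance travelled would reveal.

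I also wonder whether the drug lasts, since mice clear diazepam quickly. It reaches the brain within minutes, however, and its active metabolites persist for an hour or more, comfortably covering minutes 30–35.

I expect both readouts to be higher with diazepam than with saline, approaching unconditioned values. Roughly, open-arm time might rise from 10–25 seconds to 30–60, and entries from two or three to four to six, with overlap between individuals. These two groups would show the anxiolytic effect, although demonstrating a return to normal would need an unconditioned group.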